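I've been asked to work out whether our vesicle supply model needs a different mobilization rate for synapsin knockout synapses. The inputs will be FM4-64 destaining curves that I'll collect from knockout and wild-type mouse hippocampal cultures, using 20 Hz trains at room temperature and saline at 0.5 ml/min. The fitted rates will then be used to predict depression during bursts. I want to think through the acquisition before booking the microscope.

Before anything else, I must make sure dye removal isn't setting the decay rate. Otherwise my model will call a washout delay "mobilization", and every prediction will inherit the mistake.

With this preparation and stimulus, FM4-64 leaves faster when 1 mM Captisol is there to scavenge it, drawing level with FM2-10, which is much less sticky. Perfusion by itself may therefore be too slow. I can't assume a correction factor, since the evidence goes no further than how the curves compare and the effect is inconsistent across labs.

So I'll begin with a pilot. I'll load FM4-64 at 15 μM or FM2-10 at 100 μM, use the proper filters for each, and run both with and without Captisol in mixed order. Captisol will flow from the wash to the last stimulus.

Four equal fractional rates would let me drop it. A persisting FM2-10 lead would mean fixing clearance, and two accelerated dyes would send me to pHluorin to check release. If FM4-64 catches up while FM2-10 stays put, both genotypes get Captisol in every run that feeds the model.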